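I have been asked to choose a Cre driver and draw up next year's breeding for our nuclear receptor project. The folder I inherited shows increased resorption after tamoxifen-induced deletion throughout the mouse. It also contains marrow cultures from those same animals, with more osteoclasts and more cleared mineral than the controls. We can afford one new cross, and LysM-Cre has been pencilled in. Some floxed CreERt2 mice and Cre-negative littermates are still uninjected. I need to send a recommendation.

Choosing a myeloid driver assumes that the receptor works inside osteoclast precursors. What do I have for that? I have only cultures whose cells lost the gene while every other tissue was losing it too. Changed stroma or hormones could have primed those precursors or made them more plentiful, and defined medium would not reset them. All of the extra osteoclasts could have arisen that way, so I could spend a year deleting the gene in the wrong lineage. I do not know how often this happens, as the evidence is narrow, but I can check our case in a few weeks.

First, I will grow macrophages from the uninjected mice of both genotypes, keeping each animal separate. Then I will divide every preparation between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours before RANKL. This is the step that matters most, because it gives deleted and intact cells an identical past.

Next, I will measure deletion by genomic qPCR, since a reporter could flatter it, and adjust the exposure if deletion or survival is poor. I will differentiate at several RANKL doses, including one below saturation, with M-CSF alone as the negative control. My readouts will be TRAP-positive multinucleated cells, secreted TRAP and hydroxyapatite resorption.

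For each mouse I will take treated minus vehicle. Subtracting the Cre-negative mean from the Cre-positive mean then removes the drug's own effect. I will set that estimate and its confidence interval beside the culture difference in the folder.

If the increase reappears, I will recommend the myeloid cross. If good deletion clearly fails to reproduce it, I will look to other cells, with the osteoblast lineage a reasonable candidate because it supplies RANKL. I must remember that the dish can miss early progenitor roles or ones needing absent signals. A wide interval means more preparations before deciding. Today I will recommend holding the order.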